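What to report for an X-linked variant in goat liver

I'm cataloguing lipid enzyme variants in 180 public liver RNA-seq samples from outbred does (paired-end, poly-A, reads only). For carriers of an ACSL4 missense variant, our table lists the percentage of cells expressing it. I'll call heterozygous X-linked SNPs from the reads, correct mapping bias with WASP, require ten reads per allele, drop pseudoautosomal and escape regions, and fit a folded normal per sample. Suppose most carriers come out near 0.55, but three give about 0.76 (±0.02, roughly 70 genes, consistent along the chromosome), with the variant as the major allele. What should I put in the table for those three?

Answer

The step from allele fraction to cell fraction assumes that each cell expresses one X and that each library comes from one doe. Sampling noise won't explain 0.76 across 70 genes, and a regulatory variant near ACSL4 wouldn't shift the whole chromosome. Requiring ten reads per allele discards the most lopsided sites, so it would tend to understate the imbalance. Real skew is plausible, whether from chance in the embryo or from a small biopsy containing few clonal patches.

What you haven't established is that each public sample is one animal. Livestock RNA is sometimes pooled before sequencing, and you have no DNA genotypes to reveal that. Mix equal amounts from two does with balanced inactivation, and any site where one is heterozygous and the other homozygous comes out at three to one. Those would make up most of your apparent heterozygous sites, all along the X, and they would pass both WASP and your read filter. A single folded normal could hide the smaller group near one half.

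That matters because your three outliers all sit at almost exactly that ratio, well away from the other carriers. With the variant as the major allele, you could be looking at one homozygous doe plus one heterozygote, and 76% would describe neither animal. It could still be coincidence, especially if the variant is rare, but your X summary cannot settle it.

The autosomes can, using reads you already have. Run the same pipeline on them for these three and several of the 0.55 samples. Skewed inactivation leaves autosomal sites centred near one half, whereas a mixture produces similar imbalance throughout the genome.

I would hold the three entries until that comparison is done, and I'm confident it will distinguish the cases. Where the autosomes are balanced, enter "about 75%, inferred from allelic expression in the sampled tissue". Where they are shifted too, enter "not estimable, probable mixed sample" and withdraw the carrier call.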